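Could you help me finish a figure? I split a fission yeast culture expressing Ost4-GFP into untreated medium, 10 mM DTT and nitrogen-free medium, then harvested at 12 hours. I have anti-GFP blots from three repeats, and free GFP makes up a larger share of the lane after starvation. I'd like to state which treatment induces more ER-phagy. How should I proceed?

Hold off on ranking them. Free GFP appears only after vacuolar proteases act, and DTT can inhibit that step. Reporter that arrives but stays intact is scored as undelivered, which could reverse your order. Evidence for such a reversal is thin and its cause unproven, so check with measurements that need no cleavage.

1. Repeat your three conditions in *fsc1Δ* cells, where autophagosomes accumulate because vacuolar fusion fails.
2. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy.
3. Count double rings, meaning autophagosomes enclosing a ring of presumed ER. Report them per cell from more than 50 consistently selected cells per condition.
4. Include *fsc1Δ yep1Δ*. Losing double rings supports specificity only if ordinary autophagosomes persist under that treatment.
5. Image your original strain with Cpy1-mCherry marking vacuoles. Divide background-corrected vacuolar GFP by whole-cell GFP and subtract the untreated value. This estimate is unvalidated and pH-sensitive.

Rank by capture and delivery, and label the blots as processing. If DTT leads by microscopy while trailing in cleavage, suspect impaired degradation.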